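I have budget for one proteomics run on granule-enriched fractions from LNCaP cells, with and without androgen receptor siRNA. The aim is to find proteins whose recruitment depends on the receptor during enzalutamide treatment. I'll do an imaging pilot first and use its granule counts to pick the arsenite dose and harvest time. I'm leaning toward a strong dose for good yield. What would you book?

Choose the harvest from a mild-stress pilot. Above about 100 µM arsenite, or by 75 minutes, the knockdown's assembly delay is gone, so you would sample cells whose granule counts no longer differ. Give 24 hours of enzalutamide, starting at 10 µM, followed by 20 µM arsenite, and image at 30, 60 and 75 minutes. Check that neither agent alone induces granules. Because the delay rests on one siRNA, reproduce it with an independent one before spending the budget. Then book the harvest for the early time with the clearest confirmed gap.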